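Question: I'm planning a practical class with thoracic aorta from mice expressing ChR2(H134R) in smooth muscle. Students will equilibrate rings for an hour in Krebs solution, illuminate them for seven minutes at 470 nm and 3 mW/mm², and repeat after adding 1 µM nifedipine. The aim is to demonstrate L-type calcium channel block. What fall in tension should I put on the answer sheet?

Best answer: Consider what the students can actually observe. They inhibit one mechanism and measure a final result, which any other working mechanism can keep producing. Cell biologists meet this with annexin A2, a protein that two different enzymes trim to nearly identical lengths. Stop one enzyme and the trimmed protein still appears, as though the inhibitor had failed.

Your rings apparently have two ways to admit calcium as well: L-type channels and, in strong light, ChR2 itself. For aorta at your setting, expect tension to fall by only about 15%. The class would conclude that L-type channels hardly matter, although the same dose nearly abolishes a KCl contraction. The cells would also become more alkaline, as they do during long exposures above roughly 0.1 mW/mm².

Change the light before writing the sheet. With a meter at the tissue position, step from 0.01 to 7 mW/mm² and plot plateau tension with and without nifedipine. Give the students an intensity comfortably within the range where the drug removes at least 95% of the response. That is likely to be around 0.05 mW/mm², where they should see a smaller contraction that essentially vanishes with the drug.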